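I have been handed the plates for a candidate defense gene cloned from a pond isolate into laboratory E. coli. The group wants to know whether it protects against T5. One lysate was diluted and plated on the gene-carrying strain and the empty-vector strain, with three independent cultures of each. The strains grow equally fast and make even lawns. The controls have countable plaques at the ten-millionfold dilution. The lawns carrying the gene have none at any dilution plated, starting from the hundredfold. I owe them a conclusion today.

These counts come from single phages multiplying through enough rounds to clear a visible patch. That makes me cautious when a defended lawn gives about as many plaques as the control, because each infection could be yielding fewer progeny and still make a plaque. Before calling such a pair weak or negative, I would measure multiplication in broth.

Here, though, the plaques are gone, even with a hundred thousand times more phage than gives a countable control plate. Nothing is hiding behind a normal count. A reduction this large already demonstrates protection, and the matched growth gives me no reason to blame sick cells.

I will calculate efficiency of plating as usual, dividing the titer on the defended lawn by the titer on the control. Since I counted no plaques, I will report it as below the detection limit. For each replicate, that limit is the titer that one plaque at the hundredfold dilution would represent, divided by the control titer. My conclusion is that the gene protects against T5, with the mechanism still open.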